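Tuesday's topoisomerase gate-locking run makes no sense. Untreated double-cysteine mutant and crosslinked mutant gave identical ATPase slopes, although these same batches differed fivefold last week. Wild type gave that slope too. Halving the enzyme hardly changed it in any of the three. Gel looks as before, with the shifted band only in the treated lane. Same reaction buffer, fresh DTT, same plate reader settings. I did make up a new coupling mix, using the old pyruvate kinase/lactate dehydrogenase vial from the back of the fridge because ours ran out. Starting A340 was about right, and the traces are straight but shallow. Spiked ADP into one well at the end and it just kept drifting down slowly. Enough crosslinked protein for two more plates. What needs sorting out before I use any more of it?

Your coupling system is almost certainly rate limiting, most likely because the old PK/LDH has lost activity. An ADP spike should be consumed within seconds, and a slope that ignores enzyme concentration points the same way. Tuesday's run says nothing about gate locking, and the gel suggests the crosslink is fine.

Get fresh PK/LDH and remake the mix, aiming for final concentrations of about 20 U/mL of each, 2 mM PEP and 0.2 to 0.3 mM NADH. If the enzymes come as an ammonium sulfate suspension, resuspend before pipetting, since the supernatant has little activity.

The other candidate is degraded or underdosed PEP in the new mix. To distinguish them, add 100 µM ADP to Tuesday's mix without topoisomerase, then supplement separate wells with fresh PK/LDH or fresh PEP. If neither rescues it, remake everything, checking pH, potassium and magnesium, which pyruvate kinase needs.

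Before using any crosslinked protein, confirm that ADP gives the expected A340 drop in well under a minute, and that a twofold dilution series of wild type gives proportional slopes after subtracting a no-enzyme blank. Then check that the untreated mutant returns to last week's rate. Once those pass, run just a few crosslinked wells alongside the controls, and finish with an ADP spike in each.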